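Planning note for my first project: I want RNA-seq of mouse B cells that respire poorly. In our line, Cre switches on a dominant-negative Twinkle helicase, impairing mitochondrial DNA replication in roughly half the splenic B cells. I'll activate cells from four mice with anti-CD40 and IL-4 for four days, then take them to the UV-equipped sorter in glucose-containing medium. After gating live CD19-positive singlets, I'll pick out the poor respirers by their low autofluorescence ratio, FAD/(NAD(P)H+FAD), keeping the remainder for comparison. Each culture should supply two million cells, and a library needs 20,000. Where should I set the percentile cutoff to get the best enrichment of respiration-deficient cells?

Cell numbers will hardly constrain your cutoff, since 20,000 is 1% of two million, and a 5% gate leaves room for sorting losses. The UV laser can excite NAD(P)H, and your expected direction is sensible, because acutely blocking respiration raises NADH and reduces flavins, lowering the ratio.

The harder question is whether that ratio identifies deficient cells after four days of activation. In glucose, these cells can reoxidize cytosolic NADH by making lactate, and chronic adaptation may blunt the shift seen with an acute inhibitor. Mitochondrial NADH may still accumulate, but your signal also includes NADPH, and healthy B cells change both their glycolysis and their cofactor pools as they become blasts. Your lowest ratios could therefore belong to strongly activated cells with intact respiration. A tighter gate would then enrich those, and the RNA-seq would show convincing differences for the wrong reason.

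Nor can you assume that the bottom half corresponds to the affected half. Mitochondrial DNA depletion depends on turnover and dilution through division, so some affected cells may still respire, while severely depleted ones may die or be outgrown. Your live CD19 gate resolves none of this, and four mice would simply reproduce any bias.

The ratio may work, but choosing a percentile now carries a substantial risk of sorting mainly by activation state. Before making libraries, sort one pilot culture into about five bins across the ratio, including the lowest 5%, and measure mitochondrial relative to nuclear DNA by qPCR, alongside identically activated and sorted Cre-negative cells. If the low bins show marked depletion specific to your line, pool them and confirm reduced oxygen consumption, then use their upper boundary as your cutoff. If they do not, no percentile is justified, and you will need a different marker.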